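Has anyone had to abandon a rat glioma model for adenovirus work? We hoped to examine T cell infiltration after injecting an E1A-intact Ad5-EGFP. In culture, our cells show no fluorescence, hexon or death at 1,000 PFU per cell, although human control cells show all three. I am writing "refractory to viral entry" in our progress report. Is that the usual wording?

That wording would claim an entry failure you have not shown, and might cost you a usable model. An infection that stops after early gene expression gives the same three negatives. Mouse tumor cells can look just like yours while expressing E1A, gaining surface MHC I and CD80, and forming treatable tumors. The evidence is limited to one mouse line and backbone, so your rat cells need a direct test.

Give them 0, 10, 100 and 1,000 PFU per cell and probe for E1A protein after 24 and 48 hours. Run your human cells in parallel, and wash one sample straight away to account for the inoculum. Check weak signals by RT-qPCR, including a reaction without reverse transcriptase.

Fresh E1A means the model stays. Next, compare MHC I and CD80 with mock at roughly 100 PFU per cell, without gating on EGFP, and test efficacy in immunocompetent rats. Abandon it only if E1A is absent at the maximum dose and present in the human control. Meanwhile, write "no detectable reporter, hexon or killing."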